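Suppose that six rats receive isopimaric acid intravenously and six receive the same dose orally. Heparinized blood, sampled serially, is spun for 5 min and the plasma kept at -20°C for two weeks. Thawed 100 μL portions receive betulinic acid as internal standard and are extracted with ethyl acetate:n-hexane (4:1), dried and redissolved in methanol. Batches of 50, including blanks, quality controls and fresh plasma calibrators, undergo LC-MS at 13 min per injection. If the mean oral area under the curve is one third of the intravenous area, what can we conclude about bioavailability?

With equal doses, absolute bioavailability is the oral area divided by the intravenous area, so the obvious reading is about 33%.

Could loss of isopimaric acid between sampling and injection undo that? The samples spend two weeks frozen, are thawed, and may wait about 11 hours in the autosampler, since 50 injections take 650 minutes. Fresh calibrators would not correct for anything lost in the freezer. To change the ratio, however, degradation would have to remove a substantially different fraction from the oral samples than from the intravenous ones. Both sets are the same kind of plasma, handled in the same way, and slow degradation at these concentrations should remove roughly the same fraction from each. Even a 20% loss from both would leave the ratio at one third.

Large losses are also chemically unlikely. Isopimaric acid has no ester or amide for plasma enzymes to cleave, and it lacks the conjugated double bonds that make abietic acid prone to oxidation. Any appreciable drift during a run should show in the quality controls.

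The obvious reading therefore holds. Assuming the usual conditions of linear kinetics and sampling that covers most of each curve, roughly one third of the oral dose reaches the systemic circulation unchanged, with uncertainty set by the variation among six rats per group. The remainder reflects incomplete absorption, first-pass metabolism or both, which these areas cannot separate.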